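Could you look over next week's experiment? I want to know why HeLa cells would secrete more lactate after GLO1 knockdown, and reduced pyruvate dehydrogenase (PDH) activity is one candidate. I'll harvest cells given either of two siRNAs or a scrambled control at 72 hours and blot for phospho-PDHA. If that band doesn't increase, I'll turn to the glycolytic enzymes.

An unchanged band could make you dismiss PDH while it is actually inhibited. Losing GLO1 can reduce the enzyme's activity without measurably increasing its phosphorylation. Not every lab gets the same result, so let your HeLa cells settle it.

The essential addition is a rate measurement on the very harvests you blot. Make mitochondrial lysates from both knockdowns and the control, block lactate dehydrogenase with 0.2 mM GNE-140, and record the NADH production that depends on pyruvate.

Keep spare dishes for two follow-ups. PEG exchange reveals reversible cysteine oxidation on PDH's DLAT subunit as band shifts, and this oxidation rises as activity falls. Separately, compare the kinase inhibitor dichloroacetate with the antioxidant Trolox, giving Trolox at 4 mM for 1 hour. Expect the GLO1 deficit to survive dichloroacetate and yield to Trolox. Blot those samples too, because Trolox slightly reduces phosphorylation.

If rate and phosphorylation change inversely, your blot will do for direction. If the rate drops without extra phosphorylation, report the rate, run the follow-ups and keep PDH among your explanations for the lactate.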